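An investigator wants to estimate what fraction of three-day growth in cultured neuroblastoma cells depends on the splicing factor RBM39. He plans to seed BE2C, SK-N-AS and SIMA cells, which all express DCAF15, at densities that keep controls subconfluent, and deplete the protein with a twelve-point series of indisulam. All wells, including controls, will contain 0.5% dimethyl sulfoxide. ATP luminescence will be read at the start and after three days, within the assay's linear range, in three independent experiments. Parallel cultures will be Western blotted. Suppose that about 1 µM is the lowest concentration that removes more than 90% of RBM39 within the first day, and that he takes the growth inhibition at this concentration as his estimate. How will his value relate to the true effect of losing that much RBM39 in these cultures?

Let's follow a cell after dosing. Indisulam enters and glues RBM39 to DCAF15, and the protein disappears over several hours. Mis-spliced transcripts accumulate, essential proteins run down, and the cell stalls or dies. The drug remains present, so newly made RBM39 keeps being destroyed, and the cell should still be depleted when we measure it. The early delay allows a little growth, making our estimate slightly conservative relative to instantaneous loss, but depletion covers most of the three days.

Could the cell be suffering from something else? Indisulam also inhibits carbonic anhydrases and degrades the related protein RBM23. To mislead us, these would have to suppress growth substantially at 1 µM. However, loss of DCAF15 or an RBM39 mutation that prevents recruitment makes sensitive cells largely resistant, so those other actions should contribute little. The cell's ATP content might also shift under stress, but probably modestly beside a large difference in viable cell number.

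We should therefore expect his value to approximate the true effect of losing that much RBM39, probably most or all of the three-day growth. He should compare gains over the starting signal with those of the matched solvent controls, reporting any fall below the starting signal as complete inhibition plus net cell loss.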